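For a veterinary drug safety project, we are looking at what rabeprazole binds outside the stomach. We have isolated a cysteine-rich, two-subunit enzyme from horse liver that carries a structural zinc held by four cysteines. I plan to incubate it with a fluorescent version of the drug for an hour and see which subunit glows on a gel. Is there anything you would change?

Cut that hour to 2.5 minutes and cap free thiols first. Otherwise they can displace the disulfide-linked drug or move it onto the wrong subunit, which later blocking cannot reverse.

In reductant-free, chelator-free buffer at pH 7.5, give the enzyme ten minutes with 20 mM N-ethylmaleimide at room temperature. Without washing, label with 1 µM probe, then immediately prepare a non-reducing gel sample. Cysteines holding zinc largely resist capping but still bind the drug. This is little tested across proteins, so also try 0, 1, 10 and 50 mM, choosing the lowest that labels cleanly.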